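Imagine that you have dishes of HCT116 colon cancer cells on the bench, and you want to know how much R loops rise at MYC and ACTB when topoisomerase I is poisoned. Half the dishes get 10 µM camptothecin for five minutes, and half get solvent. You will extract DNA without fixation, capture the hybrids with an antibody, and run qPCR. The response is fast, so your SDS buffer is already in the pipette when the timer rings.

Your qPCR signal comes from hybrids that formed in the cell and then held together through hours of extraction. So think about the DNA around them. Topoisomerase I cuts one strand, stays attached, and normally closes the cut. Camptothecin stalls that closing. Add SDS now and you destroy the enzyme with the strand still open. The DNA can swivel there, and the hybrid next door probably unwinds. You may lose a transient increase completely.

Won't the solvent control cancel that out? It won't, because it has hardly any trapped enzyme. Nor can a spike-in or an RNase H digest show you what has already disappeared.

So put that pipette down and let the enzyme finish. Take off the drug, rinse with PBS, add warm medium without drug, and return all the dishes to 37°C for fifteen minutes. That wait is the thing to remember today. Afterward, aspirate and scrape into SDS and proteinase K at room temperature. Add a hybrid spike-in before the antibody. Divide percent input at MYC by percent input for the spike-in, do likewise for ACTB, and take drug over solvent. Report the wait alongside the pulse.

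Now, the nick explanation is an inference, and the timing has support at only some loci, so make three checks. First, lyse some dishes immediately, expecting smaller gains. Second, see whether the enzyme has let go. Lyse spare dishes in 1% SDS with no protease, sonicate, add a tenth of a volume of 2.5 molar KCl on ice, wash and deproteinize the pellet, and quantify both genes. If they remain enriched, find the shortest wait that gets them near baseline, because hybrids can fade too. Third, crosslink at five minutes and do R-ChIP, which pulls down inactive RNase H1. A gain there tells you that the increase existed before you started waiting.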